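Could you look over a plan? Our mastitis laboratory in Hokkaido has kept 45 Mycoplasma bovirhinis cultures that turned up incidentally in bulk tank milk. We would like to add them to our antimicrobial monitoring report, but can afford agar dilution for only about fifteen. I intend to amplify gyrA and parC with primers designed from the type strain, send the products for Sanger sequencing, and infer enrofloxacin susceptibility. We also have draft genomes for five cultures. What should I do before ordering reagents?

Most Japanese M. bovirhinis isolates examined carry parC′, a divergent homolog of parC, usually alongside the ordinary gene. The Ser80 substitution associated with low susceptibility often lies only in parC′. Your primers could therefore give clean wild-type reads while missing roughly half of the isolates with a ParC-type change.

1. Search your genomes with ParC using tblastn and genetic code 4. Keep hits near 76% protein identity, and distinguish them from GyrA. Identity within each ParC type should be at least 95%. If parC′ does not appear, sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

2. Design separate pairs for gyrA, parC and parC′, giving 450–550 bp products covering GyrA codons 70–90 and ParC codons 67–87 in E. coli numbering. Put the 3′ ends on flanking differences between homologs. Confirm specificity by sequencing products from an isolate carrying both.

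3. Clone your cultures, then run all three reactions on each. Tank milk can mix strains, and parC′ primers can also amplify M. verecundum. One missing homolog is plausible with working controls, but failure of both invalidates the test.

4. Predict low susceptibility when a GyrA Ser83 change accompanies a Ser80 change in either homolog. GyrA changes alone are too common to discriminate. Predict higher susceptibility only when every ParC homolog present is wild type, and measure MICs for other combinations.

5. Spend your remaining agar tests on a subset that includes parC′-only mutants and isolates predicted susceptible. Expect slight overlap between groups around 2–4 µg/mL, and investigate unexplained high values for a missed copy.

Report MIC groups, since clinical breakpoints are not established. The evidence for parC′ is an association from one country without functional testing, so your own MIC checks matter.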